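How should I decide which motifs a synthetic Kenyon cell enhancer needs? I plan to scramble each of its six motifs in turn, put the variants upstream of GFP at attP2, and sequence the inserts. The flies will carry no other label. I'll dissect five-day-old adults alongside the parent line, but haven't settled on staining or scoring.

Best answer: Your conclusions will rest on a signal disappearing, and that signal is also your only sign of the cells producing it. Whenever one readout does both jobs, a missing source looks just like a silent one. If a variant line has lost its Kenyon cells, or their identity has changed, you could call a dispensable motif essential. Sequencing, a common site and a bright parent line cannot exclude this.

Establish that the cells are there before calling any variant inactive. Stain about ten brains per line with mouse anti-Dachshund and rabbit anti-GFP, using spectrally separate secondaries. Find the Kenyon cell clusters anatomically, image their full depth, and compare them with the parent's. Normal Dachshund without GFP supports a requirement for that motif at this age. If both are missing, report the variant as inconclusive.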